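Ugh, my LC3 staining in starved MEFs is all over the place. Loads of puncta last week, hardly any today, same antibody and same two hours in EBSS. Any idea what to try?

My best bet is variable autophagic flux, since starved MEFs can clear LC3 puncta almost as fast as they make them. Run fed and starved cells side by side, each with and without 100 nM bafilomycin A1 for the two hours.

- If bafilomycin restores puncta, especially in starved cells, turnover is fast. Keep it in the assay, or try 30 to 60 minutes of starvation.
- If starvation adds nothing over fed plus bafilomycin, suspect weak induction. Rinse three times with warm EBSS, and use similar passages at 60 to 70% confluence, fed the day before.
- If everything is blank, suspect staining. Triton can strip LC3, so try methanol at -20°C for 10 minutes and a fresh antibody aliquot.

If it's still unclear, blot the same four conditions for LC3-II.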